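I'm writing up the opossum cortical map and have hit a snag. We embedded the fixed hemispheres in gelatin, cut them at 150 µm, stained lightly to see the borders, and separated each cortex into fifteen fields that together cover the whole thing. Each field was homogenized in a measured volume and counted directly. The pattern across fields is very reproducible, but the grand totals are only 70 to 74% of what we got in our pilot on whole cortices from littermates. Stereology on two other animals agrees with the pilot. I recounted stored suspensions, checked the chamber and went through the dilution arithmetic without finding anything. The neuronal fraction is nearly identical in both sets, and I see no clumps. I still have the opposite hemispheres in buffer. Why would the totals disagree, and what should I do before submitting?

Most likely you are losing tissue during sectioning and dissection. Small losses from cutting, trimming and transferring many fragments probably accumulate, and can cost a quarter or more of the total even with no washes and every visible piece collected. Nuclei cut by the blade should cost only about 5% at 150 µm. Stereology supports the pilot, your checks largely clear the counting, and the unchanged neuronal fraction suggests an indiscriminate loss.

Keep the opposite hemispheres unsectioned, because they are your calibration. First homogenize two or three cortices whole, matching the outer boundaries and white matter treatment of the mapped side and the pilot. If they also come out low, look at fixation, storage or the animals themselves. If they match the pilot, the workflow is responsible, so count the rest whole too.

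For each animal, calculate F = intact total / sum of the fifteen fields, and multiply each field by that F before averaging across animals. Your figures suggest about 1.4, but use the measured values and check that they are similar.

If F varies widely, audit the section series, count any offcuts and consider two other causes:

1. Gelatin is interfering with release. Especially if the block was postfixed, it resists grinding and can hold tissue in clear fragments. Examine any residue with DAPI, and in future trim off the gelatin or use agarose that peels away.
2. Small samples are being overground, or the stain is dimming DAPI. Look for broken or faint nuclei, count after successive sets of strokes, and compare stained with unstained sections.

To locate such a loss, section a spare hemisphere and deal the sections in rotation into four pools: gelatin removed, gelatin retained, gelatin retained and stained, and the full procedure including dissection. Scale each count by its sampling fraction and see where the yield drops. If all four are low, suspect embedding or cutting.

Report raw counts, factors and corrected counts, along with each field's share and neuronal fraction, which the correction leaves unchanged. Corrected sums match the intact totals by construction, so validate the intact totals against your pilot and stereology. State that you assume symmetric hemispheres and equal proportional loss across fields and cell types. Check a few contrasting fields by stereology if you can, because a reproducible pattern can still hide unequal losses.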